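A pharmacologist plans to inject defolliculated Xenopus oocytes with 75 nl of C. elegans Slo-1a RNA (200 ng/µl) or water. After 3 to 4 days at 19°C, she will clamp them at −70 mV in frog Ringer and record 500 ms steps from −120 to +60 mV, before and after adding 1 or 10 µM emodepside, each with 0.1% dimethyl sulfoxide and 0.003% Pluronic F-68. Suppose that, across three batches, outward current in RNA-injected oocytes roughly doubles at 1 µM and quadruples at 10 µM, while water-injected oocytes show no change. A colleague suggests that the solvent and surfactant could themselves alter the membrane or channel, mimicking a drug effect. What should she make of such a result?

Your colleague's suggestion has a reasonable basis, since solvents and surfactants can alter bilayers, and Slo-1 gating responds to its membrane environment. The before-and-after comparison also introduces drug and vehicle together. The unchanged water-injected oocytes argue against a general leak or activation of endogenous channels, although they cannot exclude a vehicle effect on Slo-1 itself.

The two concentrations largely settle that point. Both contain the same 0.1% dimethyl sulfoxide and 0.003% Pluronic F-68, so a vehicle effect alone should give the same increase in each. Instead, the current at 10 µM is about twice that at 1 µM, and emodepside is the ingredient that differs. Even if the vehicle caused the entire doubling at 1 µM, it would leave the further increase unexplained. Such a large contribution is also unlikely, because these are low concentrations that oocytes generally tolerate well.

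She might also consider whether the current runs up during recording, particularly if 10 µM always follows 1 µM. Drift would have to reach fourfold and recur across three batches to explain the result, which is unlikely and should be apparent in the baseline. Emodepside is lipophilic and can act slowly, so exposure time could influence the exact ratio between doses, but that would still be a drug effect.

She should conclude that emodepside increases Slo-1a-dependent outward current in a concentration-dependent manner, and that the solvent and surfactant do not plausibly account for it. A time-matched vehicle application to RNA-injected oocytes would refine the size of the effect, but the conclusion does not depend on it. The result is consistent with action on the channel itself, although two concentrations in whole oocytes do not establish a binding site or an EC50.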